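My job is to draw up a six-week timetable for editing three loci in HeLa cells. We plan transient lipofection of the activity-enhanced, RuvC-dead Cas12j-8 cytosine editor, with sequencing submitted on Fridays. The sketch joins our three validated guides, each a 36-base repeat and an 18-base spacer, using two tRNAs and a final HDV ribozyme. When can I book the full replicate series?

Before picking dates, I should ask why each piece is there. Several exist to replace an activity that the protein needs in a purified reaction. But needs established in a tube don't always carry into cells, so I could spend my first weeks building around an obstacle that isn't there.

The activity here is array processing by RuvC, and the replacements are the tRNAs and ribozyme. In HEK293T cells, this editor handles three spacers separated only by repeats about as well as single guides, and reportedly does without the ribozyme too. Nobody knows how, so for HeLa I have only a suspicion that the extras are dispensable.

I'll use weeks one and two to clone the bare U6 array, about 170 bases plus cloning ends. Week three is a replicated HeLa pilot comparing it with each guide alone and the three plasmids mixed, at fixed editor and total guide DNA. If it matches the mixture within replicate variation, the full series starts in week four. If only the array lags, I'll postpone and try a new spacer order, terminal repeat or 3′ ribozyme, leaving internal tRNAs until last.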